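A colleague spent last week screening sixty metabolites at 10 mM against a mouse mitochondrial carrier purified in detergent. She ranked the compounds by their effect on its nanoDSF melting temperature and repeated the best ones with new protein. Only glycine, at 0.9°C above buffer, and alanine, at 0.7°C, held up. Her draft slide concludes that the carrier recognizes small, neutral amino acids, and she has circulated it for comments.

Mitochondrial carriers in detergent can gain roughly half a degree to a degree from 10 mM glycine or alanine, whatever they transport. Her repeats, the pair's resemblance and the inactive metabolites therefore cannot establish recognition. She should test both at 10 and 50 mM on her protein and several carriers with known, unrelated substrates, matching conditions and measuring from each protein's own baseline. Only a shift clearly exceeding theirs would justify transport assays. For now, the slide should say that the shifts may be nonspecific and no convincing candidate has emerged.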